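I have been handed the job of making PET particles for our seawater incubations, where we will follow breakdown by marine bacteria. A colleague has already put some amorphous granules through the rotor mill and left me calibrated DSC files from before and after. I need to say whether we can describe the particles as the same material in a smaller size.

My first instinct is to compare crystallinity and sign off. However, milling can convert mobile amorphous PET into a rigid amorphous form that resists enzymes while crystallinity stays put. Only the mobile form contributes to the heat-capacity jump at the glass transition, so I need that jump's height, ΔCp, from each first heating. I'll calculate mobile = ΔCp/(0.405 J/(g·K)) and rigid = 1 − crystallinity − mobile. If the particles have less mobile and more rigid material than the granules, beyond replicate scatter, I'll remake them with liquid-nitrogen pre-freezing and cold milling.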